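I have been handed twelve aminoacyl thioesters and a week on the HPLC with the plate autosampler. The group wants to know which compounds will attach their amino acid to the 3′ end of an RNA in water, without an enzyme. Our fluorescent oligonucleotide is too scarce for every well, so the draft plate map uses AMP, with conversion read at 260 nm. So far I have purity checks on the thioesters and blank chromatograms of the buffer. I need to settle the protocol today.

What does my acceptor need to imitate? The last residue of RNA has a 2′,3′-diol and a singly charged phosphodiester. AMP looks right, but its phosphate is a monoester that can carry two charges. It reacts far less readily, probably because that charge raises the diol's pKa. I could fill a plate with false negatives. Nucleosides react about as well as diesters, so **I am replacing AMP with plain adenosine.** Its 5′-hydroxyl barely competes and needs no protection.

Each well will get 20 mM adenosine and 200 mM thioester in 0.5 M MES, pH 6.5, at room temperature. If the adenosine will not dissolve, I will use 2 mM. The thioester amines must be free, since N-acylation blocks the reaction. Going to pH 8–9 would save time but cost yield, selectivity and ester stability.

I will sample for at least a day, using a mildly acidic eluent. Yield is (2′-ester + 3′-ester + bis-ester) divided by all adenosine species. I should validate my peak assignments and areas against H1′ proton NMR integrals for one mixture. A simple alanine thioester ought to give roughly 20–25%.

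For controls, I want 2′-deoxyadenosine and 2′,3′-dideoxyadenosine, which should barely react. Other labs' results are mixed, so I will also keep a few AMP wells to check the penalty in our hands.

Hits then go onto the fluorescent RNA, annealed to its complement so that internal 2′-hydroxyls do not inflate the signal. I will run cold denaturing gels near pH 5 to preserve the esters. A duplex whose labelled strand ends in a 3′-phosphate should be nearly blank. Close rankings may shuffle on RNA, and overhangs or catalytic folds can change yields.

If we later try enzymes, organic solvents or donors strong enough to acylate phosphate, I will first compare nucleoside, monoester and diester against a short RNA.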